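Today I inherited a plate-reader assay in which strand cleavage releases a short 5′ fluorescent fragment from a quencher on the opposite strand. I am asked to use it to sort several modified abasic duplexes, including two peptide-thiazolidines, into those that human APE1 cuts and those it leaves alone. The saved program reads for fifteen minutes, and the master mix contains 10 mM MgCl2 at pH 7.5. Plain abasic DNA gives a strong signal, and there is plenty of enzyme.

A fluorescence trace reports only that the dye was released in that particular buffer, and says nothing about whether the cut molecule carried a peptide. That leaves me with two ways to misclassify these duplexes.

A flat trace is the bigger danger. High magnesium all but stops APE1 on a peptide-thiazolidine, and my spare enzyme will not rescue it. I will duplicate the plate at pH 6.8 with 0.1 mM MgCl2, correcting for stock EDTA, and span 0.1 to about 600 nM APE1 at 30°C. I expect little gain above roughly 20 nM, so I will lengthen the read to at least 40 minutes. Those figures come from a single adduct and sequence, and my own curves must confirm them.

A rising trace could instead reflect free abasic contaminant or exonuclease activity. I will include lesion-free, enzyme-free and EDTA wells, then check positives on a denaturing gel with a 3′ label. I want to see adduct loss above the controls and a fragment lagging behind the plain abasic product. Nothing goes on my resistant list until both buffers fail with excess enzyme and prolonged incubation while the abasic control is cut.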